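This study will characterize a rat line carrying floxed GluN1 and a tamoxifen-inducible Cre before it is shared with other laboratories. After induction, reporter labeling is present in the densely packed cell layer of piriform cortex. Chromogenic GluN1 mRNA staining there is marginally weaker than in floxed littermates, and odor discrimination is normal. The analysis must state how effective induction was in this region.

The primary outcome will be the fraction of neurons lacking synaptic NMDA currents. Nonlinear staining and intact behavior can conceal deletion in roughly half the cells, though that limited mouse evidence cannot predict our fraction.

We will voltage-clamp neurons from several rats per genotype in magnesium-free solution with glycine and GABA blockers. Slow events resistant to 20 µM NBQX and abolished by 50 µM D-AP5 will define positive cells. Exclusively fast, NBQX-sensitive events will define negative cells. Essentially all controls must score positive, and confidence intervals will allow for clustering within rats.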